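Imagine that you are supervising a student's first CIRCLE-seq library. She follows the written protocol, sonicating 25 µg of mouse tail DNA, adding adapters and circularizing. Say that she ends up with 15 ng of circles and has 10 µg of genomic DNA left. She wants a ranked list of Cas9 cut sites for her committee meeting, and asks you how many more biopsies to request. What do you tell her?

Tell her to hold the request and change how she fragments the DNA. Cleavage takes 250 ng of circles. At her present recovery, scaling up would consume over 400 µg, and that calculation treats recovery as fixed. In fact, it depends heavily on the fragmentation workflow. Sonication nominally gives 250 ng from 25 µg, and it can deliver far less. Digest mouse tail DNA with the KAPA HyperPlus kit, and as little as about 3.5 µg will do. We don't yet know why it recovers more.

So have her put 3.5 µg into EDTA-free buffer and digest it to an average of 300 bp, using a short time course to choose the incubation. She then carries on through adapter ligation, circularization and removal of linear DNA, and measures what remains.

If she has less than 250 ng, look at fragment size and ligation together, and divide 250 ng by her recovered fraction to get the next input. Once she has 250 ng, she should cleave it with Cas9 and finish the library for her list.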